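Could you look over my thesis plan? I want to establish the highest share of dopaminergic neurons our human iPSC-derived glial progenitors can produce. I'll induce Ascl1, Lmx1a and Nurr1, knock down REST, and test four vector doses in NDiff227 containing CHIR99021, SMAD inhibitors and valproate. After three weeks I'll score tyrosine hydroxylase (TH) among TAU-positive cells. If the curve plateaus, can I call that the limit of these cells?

No. That medium holds TH to a few percent of neurons. Cocktail-free B27/Neurobasal gives roughly tenfold that or more, with similar neuron numbers. Both the base and the cocktail's removal contribute, so change both.

Maintain 2 µg/mL doxycycline from day 1. From day 3, use Neurobasal containing vitamin A-free B27 (1:50), non-essential amino acids (1:100), L-glutamine (1:100), penicillin-streptomycin (1:500), 2 µM LM22A4, 2 ng/mL GDNF, 10 ng/mL NT3 and 0.5 mM dibutyryl-cAMP. Run your dose series there, and report the plateau as belonging to that protocol.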